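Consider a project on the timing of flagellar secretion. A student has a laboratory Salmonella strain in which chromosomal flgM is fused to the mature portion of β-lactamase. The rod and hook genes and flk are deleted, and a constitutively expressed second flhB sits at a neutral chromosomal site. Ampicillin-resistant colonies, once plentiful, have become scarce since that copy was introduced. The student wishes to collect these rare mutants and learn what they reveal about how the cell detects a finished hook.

The usual approach is to search for altered switch regulators or for structures that the FliK ruler could measure, but this overlooks two major classes. Masking recessive flhB alleles enriches prl mutations in secY, which admit the unmodified reporter to the Sec pathway and can account for about half of the survivors. Many of the remainder can carry partial defects in the FliP–FliQ–FliR pore, which permit FliK to act without a rod or hook. The following procedure separates them.

**Collect independent mutants.** Spread about a billion cells from each of ten or more cultures, maintaining expression of the extra flhB. Bile-salt agar with 15 µg/mL ampicillin is a starting point to be checked against the parent. Eliminate background by replica plating, and retain colonies of all sizes.

**Establish the route.** All later interpretation depends on this step. Introduce a fliP deletion into a copy of each isolate. Continued resistance points to secY, or to a deletion that attaches the FlgA signal peptide to the reporter. Transduction with markers near secY, flhBAE and fliE–fliR provides a quick complementary assignment.

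**Test the switch.** In the flagellar isolates, remove fliK and reintroduce flk in separate strains. Pore mutants should lose late export in both cases. Mutants missing the cleaved domain of FlhB switch without FliK.

**Assay early export.** Determine ampicillin minimum inhibitory concentrations for FlgE-Bla and FliK-Bla in rodless strains. Lowered values support a pore defect, although normal values leave it possible.

**Reselect.** When one allele arises repeatedly and proves recessive, add its wild-type gene and repeat the selection. Covering fliQ, the first pore gene to suspect, can uncover fliP, fliR and fliK alleles.

Delayed FliK transit is the likely mechanism, but it has not been measured directly. Class proportions are approximate and should be tallied for each background, particularly in E. coli. Intact Flk may raise the Sec share, and strains retaining rod genes may also yield rod mutants.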